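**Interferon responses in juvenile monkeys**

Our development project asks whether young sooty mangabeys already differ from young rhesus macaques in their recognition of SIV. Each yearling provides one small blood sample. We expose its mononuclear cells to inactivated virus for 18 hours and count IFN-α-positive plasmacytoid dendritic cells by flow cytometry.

A cell that has finished secreting its interferon looks like one that never made any, and mangabey cells finish earlier than macaque cells.

1. Culture samples promptly, because standing for several hours may suppress the mangabey response.
2. Give both species brefeldin A (10 µg/mL) at hour 2. This traps the early burst, which can be largely over by hour 8.
3. If a yearling appears negative, divide its next sample among additions at hours 2, 4 and 8. The schedule has limited support and needs confirming in juveniles.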